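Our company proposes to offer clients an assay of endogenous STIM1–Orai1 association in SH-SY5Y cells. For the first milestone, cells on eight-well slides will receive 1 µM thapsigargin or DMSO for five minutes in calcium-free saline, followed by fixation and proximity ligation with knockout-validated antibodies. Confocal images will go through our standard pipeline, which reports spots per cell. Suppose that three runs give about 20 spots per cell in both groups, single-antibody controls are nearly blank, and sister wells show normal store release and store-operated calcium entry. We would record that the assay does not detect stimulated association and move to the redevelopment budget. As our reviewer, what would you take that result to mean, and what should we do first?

When we add thapsigargin, the stores empty, and STIM1 moves to junctions between the ER and plasma membrane, where it gathers Orai1. Five minutes is normally enough, and external calcium isn't required. The sister wells show that this machinery works, so failed stimulation is unlikely. Thapsigargin is also effectively irreversible, so a rinse before fixation shouldn't undo the association.

We therefore probably fix complexes crowded into small patches of membrane. The antibodies must then reach them. Knockout validation and blank single-antibody controls argue against off-target binding and probe background, although they don't prove that the resting spots represent true complexes. Crowding could mask an epitope, which would be a real chemistry failure, but nothing yet singles that out.

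Next, each successful ligation grows into a DNA ball approaching a micron across, about the size of a whole junction. Scattered products in resting cells will appear separately, whereas several at the same or neighbouring junctions can fuse into one larger, brighter object. Twenty spots wouldn't crowd an entire cell, but local spacing is what matters, and our stimulus specifically concentrates the targets.

Finally, the pipeline turns each object into a count of one, discarding its area and brightness, and perhaps rejecting large objects altogether. We could thus have considerably more product with the same count, and three runs would faithfully repeat the error. Results differ between labs, though, with some seeing larger spots after store depletion and others seeing more of them. Missing the basal membrane during imaging could also lose signal, although junctions around the cell edge should still contribute. Whatever counting discarded should remain in the raw files.

We should read this as unchanged spot number, with stimulated association still unresolved. Merging of clustered signals is a substantial risk, though unproven. Before recording failure or spending the redevelopment budget, let's reanalyse the existing unsaturated raw images for total background-subtracted ligation fluorescence per cell, with no upper size filter, comparing thapsigargin with DMSO within each run.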